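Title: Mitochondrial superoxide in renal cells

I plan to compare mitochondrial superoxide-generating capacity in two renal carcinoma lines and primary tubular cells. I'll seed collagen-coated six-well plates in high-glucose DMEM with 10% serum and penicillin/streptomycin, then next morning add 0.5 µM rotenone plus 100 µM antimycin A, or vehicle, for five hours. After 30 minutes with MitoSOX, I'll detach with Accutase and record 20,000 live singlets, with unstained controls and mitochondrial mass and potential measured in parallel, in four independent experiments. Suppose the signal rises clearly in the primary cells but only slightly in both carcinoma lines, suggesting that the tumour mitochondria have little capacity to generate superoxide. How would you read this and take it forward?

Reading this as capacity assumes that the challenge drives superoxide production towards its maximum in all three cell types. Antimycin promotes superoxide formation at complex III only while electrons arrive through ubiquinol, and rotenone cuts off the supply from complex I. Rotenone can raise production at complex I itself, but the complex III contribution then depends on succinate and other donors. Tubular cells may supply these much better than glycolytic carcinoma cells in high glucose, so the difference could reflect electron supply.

That raises a broader question: how much of the weak response belongs to the mitochondria, and how much to the fuel you give the cells? With abundant glucose, a glycolytic tumour line needs little respiration to maintain ATP, and it can regenerate NADPH for its antioxidant systems through the pentose phosphate pathway. Primary tubular cells are generally less able to escape a respiratory block this way. The shared medium could thus dampen the response selectively in both carcinoma lines, giving exactly your pattern. Your mass and potential measurements help with mitochondrial abundance and dye loading, but cannot reveal this, because every well contains high glucose.

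For now I would report only a smaller MitoSOX response in this medium. Findings on glucose dependence are mixed, so test it directly. Keep the inhibitor pair unchanged and run four conditions per cell type: vehicle and inhibitors, each with and without glucose, all in dialysed serum. Shorten the five-hour exposure if withdrawal costs viability. A strong carcinoma signal from the combination, beyond either treatment alone, would argue against low capacity.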